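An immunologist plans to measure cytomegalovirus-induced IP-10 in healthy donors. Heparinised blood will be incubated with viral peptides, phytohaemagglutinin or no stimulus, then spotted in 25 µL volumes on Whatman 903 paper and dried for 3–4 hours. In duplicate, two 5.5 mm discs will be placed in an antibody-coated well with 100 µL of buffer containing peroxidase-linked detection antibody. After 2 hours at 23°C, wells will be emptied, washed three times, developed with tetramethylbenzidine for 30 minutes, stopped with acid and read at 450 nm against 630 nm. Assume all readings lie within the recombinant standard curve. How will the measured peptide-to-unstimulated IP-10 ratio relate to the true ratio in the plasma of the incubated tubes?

The measured ratio should be close to the true plasma ratio, although the absolute concentrations read from the discs will be lower.

Two discs hold only roughly 10 µL of plasma, and elution may be incomplete. However, the stimulated and unstimulated spots come from the same donor's blood, with the same haematocrit, spot volume and handling. Both readings are therefore reduced by about the same factor, which cancels on division.

Haemoglobin might seem a concern because it is coloured and has weak peroxidase-like activity, and added background would compress the ratio by inflating the unstimulated value. For that to matter, an appreciable amount would have to remain during development. Here the discs and lysate are discarded and the wells washed three times before substrate is added, leaving traces that are far less active than the peroxidase label. The 630 nm reference also corrects for nonspecific optical effects.

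With both readings inside the standard curve, a true tenfold induction should read as roughly tenfold.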